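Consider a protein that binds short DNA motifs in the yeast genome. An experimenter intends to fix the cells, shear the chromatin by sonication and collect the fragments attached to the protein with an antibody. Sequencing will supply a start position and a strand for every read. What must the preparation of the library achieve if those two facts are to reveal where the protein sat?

Take a site at position x. A fragment spanning it has one sonication break on each side. Reads run inward from the breaks, so forward 5′ ends peak at some F below x and reverse ends at some R above it. Shifting each strand inward by (R − F)/2 brings them together near x.

This argument requires adapters to sit at the original breaks, as they do after ligation. On-bead Tn5 tagmentation cuts afresh, and it leaves many ends on the wrong side, worsening end resolution. The evidence comes mainly from Ume6, with Abf1 and Reb1 appearing similar. Its reach beyond such yeast factors is unsettled.

Why would pieces that miss the site survive washing? Tn5 may cut a molecule several times and hold the pieces together. Alternatively, crosslinks to neighboring proteins may retain them. Neither explanation is proven, and the choice of method doesn't depend on them, because ligation creates no new pieces.

Therefore sonicate to 100–500 bp, immunoprecipitate, ligate adapters, shift the strands and take the summit.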